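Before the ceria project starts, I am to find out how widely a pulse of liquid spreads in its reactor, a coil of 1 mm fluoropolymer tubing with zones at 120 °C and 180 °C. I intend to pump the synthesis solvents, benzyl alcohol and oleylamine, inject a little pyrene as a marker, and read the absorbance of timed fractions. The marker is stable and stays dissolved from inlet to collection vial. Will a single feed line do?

I remember that these solvents clog hot tubing when they carry cerium acetate that is turning into ceria particles. For that synthesis, feeding water alongside keeps the line open, even though the water boils. My liquid, however, contains no cerium, and the pyrene remains in solution all the way through. Nothing can build up on the wall, so water would have no job to do. I will pump one stream, inject the marker, and plot absorbance against collection time to get the width of the pulse.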